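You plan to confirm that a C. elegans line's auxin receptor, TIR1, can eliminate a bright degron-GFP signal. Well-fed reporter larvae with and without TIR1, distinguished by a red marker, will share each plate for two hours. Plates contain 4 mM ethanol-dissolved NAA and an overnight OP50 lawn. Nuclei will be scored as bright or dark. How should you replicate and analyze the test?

Model answer: The food grows in the presence of the treatment, which can confuse undernourishment with a treatment effect. At this dose NAA from ethanol, like IAA, supports poorer lawns than aqueous K-NAA, its potassium salt. That could distort a growth comparison between plates.

To mislead here, however, food would have to differ between the groups compared. Both genotypes share one lawn, so even a thin one cannot explain GFP vanishing only from animals with TIR1. Keep the plates as planned. Score about twenty larvae per genotype on each of three independent plates, treat the plate as the replicate, and compare the fractions with dark nuclei within each.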